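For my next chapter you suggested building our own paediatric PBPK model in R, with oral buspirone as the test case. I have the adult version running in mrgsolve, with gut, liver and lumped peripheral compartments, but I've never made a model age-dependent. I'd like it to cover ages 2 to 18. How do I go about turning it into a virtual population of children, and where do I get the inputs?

Keep your adult equations and generate a table with one row of physiology per child, which you pass to mrgsolve with idata_set(). I'd build it in this order:

1. Sample age and sex, then correlated height and weight from NHANES, starting with 1,000 children per age band.
2. Scale organ volumes and blood flows using ICRP Publication 89, interpolating between its reference ages and adjusting for body size. Let the peripheral compartment take the remainder so that totals balance.
3. Scale hepatic intrinsic clearance by liver mass, microsomal protein per gram (Barter 2008) and CYP3A4 ontogeny. Try both Salem 2014 and Upreti and Wahlstrom 2016, since they disagree in young children.
4. Scale gut CYP3A4 separately, because buspirone's roughly 4% bioavailability reflects both gut and liver extraction. Gut ontogeny is uncertain, and too little gut activity can make a sound liver function look wrong, so run each liver function with a maturing (Johnson 2006), a flat and an Upreti-shaped gut curve.
5. Keep adult absorption rate, binding and partition coefficients initially, then add lognormal variability to intrinsic clearances, starting around 40% CV.

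For a shortcut, httkpop_generate() in the R package httk supplies much of the physiology, and PK-Sim offers a free cross-check.

Check that your 18-year-olds approximate the adult model, then compare with published paediatric buspirone data, such as Salazar 2001, preferring the liver and gut pairing with low error and no age trend. Take care to count age only once: an ontogeny function derived per gram of liver already includes changes in microsomal protein.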